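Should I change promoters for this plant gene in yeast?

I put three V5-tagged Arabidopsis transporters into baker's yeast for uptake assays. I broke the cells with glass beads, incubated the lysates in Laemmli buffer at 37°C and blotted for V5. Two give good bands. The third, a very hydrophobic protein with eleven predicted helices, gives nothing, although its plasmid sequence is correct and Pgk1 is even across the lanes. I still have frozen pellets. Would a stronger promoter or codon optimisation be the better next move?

Best answer: Before doing either, blot a sample that has stayed at room temperature. Although 37°C is the standard gentle substitute for boiling, it can still erase the band of a very hydrophobic protein. Pgk1 only shows that you loaded lysate, and your other transporters only show that they themselves tolerate the treatment. List the third as unconfirmed for now.

1. Take an unused, washed pellet and one of untagged yeast. Do not reuse the warmed lysate, because any aggregation may be permanent.
2. Break the cells without letting the tubes heat up. Digest with DNase I before any SDS goes in, since DNA leaves unheated samples stringy.
3. Mix with an equal volume of room-temperature 2× Laemmli buffer to reach 2% SDS and 5% β-mercaptoethanol.
4. Divide each lysate straight away. Leave one tube on the bench and put the other at 37°C, both for about 45 minutes. If you can afford only one, use the bench tube.
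5. Run equal amounts in neighbouring lanes and take a long exposure as well as your normal one. Keep whichever treatment gives the clearest band that the untagged yeast lacks.

Look below the predicted size too, as membrane proteins can run about 20–25% small without being degraded. If you see a band at double the expected mass, heat a separate portion to 80–85°C. A dimer is likely if that band goes while the monomer stays.

If the bench sample is also blank, try immunofluorescence, change the extraction or transfer, and check the construct and transcript. That is the time to consider recloning.

The evidence for this rescue is narrow, so I cannot say how often it works, and aggregation is only the probable cause. Your paired lanes will show whether it helps here. With future transporters, include both treatments on the first blot and choose for each protein.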